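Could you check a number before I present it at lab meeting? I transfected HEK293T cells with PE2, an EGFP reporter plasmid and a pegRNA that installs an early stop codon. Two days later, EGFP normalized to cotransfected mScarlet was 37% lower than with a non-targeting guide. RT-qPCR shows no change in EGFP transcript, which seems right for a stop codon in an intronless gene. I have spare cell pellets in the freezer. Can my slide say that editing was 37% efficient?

For now, write "EGFP fell by 37%; editing is unmeasured and probably lower." Bringing a nickase to a reporter can reduce its protein with no edit written, and your non-targeting guide cannot reveal that. Flat RT-qPCR does not rule it out, since it can happen without any fall in transcript. The mechanism is unknown.

If your pellets came from that same harvest, amplify the target from them and deep-sequence it. Divide reads carrying precisely your edit by all aligned reads, and count indels separately. That gives the efficiency for your slide.

Then repeat the transfection with three matched groups: PE2 with the non-targeting guide (N), PE2 with your pegRNA (P), and Cas9 H840A without reverse transcriptase, also with your pegRNA (K). Collect DNA and normalized fluorescence together at 48 hours. The background is 1 − K/N, and 1 − P/K roughly estimates the loss associated with editing. This correction has not been validated, so compare it with the reads in each replicate and quote the sequenced value wherever they differ.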